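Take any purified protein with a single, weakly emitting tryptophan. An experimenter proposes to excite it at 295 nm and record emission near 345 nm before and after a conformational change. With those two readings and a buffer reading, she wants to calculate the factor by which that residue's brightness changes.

Most people would subtract buffer and divide. But each reading is S + T + B, where S comes from solvent, T from the tryptophan and B from anything else in the preparation. Subtraction removes only S, giving

R = (T2 + B2)/(T1 + B1).

For constant B, this rearranges to R − 1 = f(T2/T1 − 1), where f = T1/(T1 + B). Background thus shrinks the apparent change. In the BLUF domain of the light sensor AppA, B is substantial, since emission near 345 nm remains with every tryptophan replaced.

Estimate B by measuring a tryptophan-free variant in both conditions at matched concentration, pH and settings. If it is negligible, use R. Otherwise, repurify and compare again. If it persists, try shifting the measurement away from it by installing 7-azatryptophan, exciting at 310 nm and detecting at 380 nm.

"Can I count on that working for mine?" she asks.

No. It gives a clear band in the AppA domain, with none from unlabelled protein, but another protein could differ. Scan your unlabelled protein and assay the labelled one. If the band is absent from the first and the second is active, switch to the label.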